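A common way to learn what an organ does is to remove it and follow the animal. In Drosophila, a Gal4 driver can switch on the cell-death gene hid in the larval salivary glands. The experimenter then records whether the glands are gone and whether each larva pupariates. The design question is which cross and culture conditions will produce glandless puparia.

Hid acts wherever Gal4 is active. A glandless puparium therefore requires expression in the glands, sparing of vital tissues, and manageable food. Nominal gland drivers AB1, C147, T155 and 34B leave no larvae alive with UAS-hid, presumably failing the second requirement. Unshocked GawB-derived hsp70-Gal4 meets the first two through its constitutive gland activity. Heat would spread that activity, so cross it to UAS-hid at 25°C and always remain below 30°C. Fresh, moist yeast paste meets the third. Because the evidence is qualitative, verify gland loss and pupariation against reporter-only controls.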